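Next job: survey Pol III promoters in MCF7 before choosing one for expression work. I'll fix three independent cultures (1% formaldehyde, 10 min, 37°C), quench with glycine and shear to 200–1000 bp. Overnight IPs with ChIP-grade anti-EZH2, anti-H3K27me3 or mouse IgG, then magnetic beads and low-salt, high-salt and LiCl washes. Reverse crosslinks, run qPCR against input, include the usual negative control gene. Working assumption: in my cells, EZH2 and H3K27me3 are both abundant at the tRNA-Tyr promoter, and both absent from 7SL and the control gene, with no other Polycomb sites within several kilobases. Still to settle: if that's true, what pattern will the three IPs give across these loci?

Expected pattern: anti-EZH2 and anti-H3K27me3 will both enrich the tRNA-Tyr promoter well above IgG. At 7SL and the control gene, both will sit at or near background. IgG will be low at all three loci.

Formaldehyde fixes EZH2 to the chromatin it occupies, and the methyl mark is carried on the nucleosomes themselves, so both IPs will recover fragments spanning the tRNA-Tyr amplicon. H3K27me3 will probably give the higher percent input, since histones are captured more efficiently than their modifying enzymes, but the two yields aren't a measure of relative abundance. Fragments of 200–1000 bp are too short to bring in signal from Polycomb sites several kilobases away.

Could nonspecific pull-down change the pattern? General stickiness would show up with IgG and at the negative loci, and the high-salt and LiCl washes keep it low. A cross-reaction would have to recover 7SL or the control gene about as well as an abundant true target to erase the contrast. Nothing suggests that with these ChIP-grade antibodies, and 7SL gives a like-for-like Pol III comparison within each IP.

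I'll calculate percent input for each culture and compare each locus with both IgG and the control gene. All three cultures should show tRNA-Tyr positive for both targets and 7SL negative, making 7SL the candidate free of Polycomb marking for the expression work.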